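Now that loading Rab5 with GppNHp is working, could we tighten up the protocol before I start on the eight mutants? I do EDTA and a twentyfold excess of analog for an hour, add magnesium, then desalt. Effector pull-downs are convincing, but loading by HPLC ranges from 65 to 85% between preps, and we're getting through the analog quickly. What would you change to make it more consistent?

I'd add alkaline phosphatase, which destroys the released GDP but spares GppNHp, driving exchange nearly to completion with only a two- to fivefold excess.

Desalt Rab5 into magnesium-free, phosphate-free Tris buffer and immediately add analog, 200 mM ammonium sulfate, 10 µM zinc chloride and about 2 units of bead-bound phosphatase per mg. Omit EDTA, which inhibits the enzyme. Allow two hours at room temperature or overnight at 4 °C, until HPLC shows no GDP. Remove the beads, add 10 mM magnesium chloride and desalt into buffer containing magnesium.

Try wild type first, and check your analog by HPLC, since it degrades in storage. For mutants that precipitate without magnesium, use two short rounds of your EDTA method, desalting between them.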